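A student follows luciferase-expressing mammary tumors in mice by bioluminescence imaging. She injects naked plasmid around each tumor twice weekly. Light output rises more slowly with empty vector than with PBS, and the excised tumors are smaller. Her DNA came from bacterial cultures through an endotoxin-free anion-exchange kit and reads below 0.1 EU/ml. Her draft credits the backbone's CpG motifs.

**Is her conclusion secure?** No. Bacterial immunostimulants that escape endotoxin testing can accompany plasmid and restrain tumors.

**What should she do first?** She should repurify it. Add 0.03 volumes of TE-equilibrated Triton X-114, mix, ice for 15 minutes, warm to 37°C for ten, and spin at room temperature. Keep the upper phase, repeat twice, and precipitate with isopropanol.

**How can she decide?** Evidence is sparse, so she should image mice given PBS or equal doses of original or extracted vector. Extraction preserves CpG motifs, so lost activity implicates an impurity.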